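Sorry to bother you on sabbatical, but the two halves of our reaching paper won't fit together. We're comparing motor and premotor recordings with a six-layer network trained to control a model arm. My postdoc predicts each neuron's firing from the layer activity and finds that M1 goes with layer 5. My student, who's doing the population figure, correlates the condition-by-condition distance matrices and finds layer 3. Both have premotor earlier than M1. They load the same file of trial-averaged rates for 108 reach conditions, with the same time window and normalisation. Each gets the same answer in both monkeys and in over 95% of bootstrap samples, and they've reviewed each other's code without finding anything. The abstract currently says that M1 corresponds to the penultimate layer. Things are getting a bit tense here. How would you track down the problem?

Most likely neither has made a mistake, because the two analyses measure different things. Regression can reweight a layer's units, so it rewards having the right signals even if they are faint. Distance matrices are dominated by the strongest signals. Layer 5 could therefore contain the best ingredients for predicting M1 while layer 3 has them in more M1-like proportions. The bootstraps show that each answer is stable, but give no reason for them to agree.

I'd have them run these together, in this order:

- Build distance matrices from the postdoc's held-out predictions for each layer and score them with the student's code, comparing conditions within each test fold. If the peak moves to layer 5, reweighting explains the split. This is the quickest test.
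- Check how neurons are weighted. Averaging per-neuron scores counts cells equally, whereas distances favour strongly modulated ones. Weight the regression scores by variance and see whether they shift towards layer 3. Match the centring too, since correlation distance discards each condition's mean rate.
- Check whether layer 5 just offers more usable dimensions. Reduce every layer to the same number of principal components, say 5, 10 and 20, and tune the ridge penalty separately by nested cross-validation.

If it's still unclear, make synthetic neurons from random mixtures of layer 5 units, add realistic noise and run both pipelines, then repeat with layer 3. That shows whether each method can recover a known source. Try mixtures that amplify weak components as well, since uniform random mixing tends to preserve distances.

I'd change the abstract regardless, to something like "Premotor cortex aligned with earlier layers than M1 under both single-neuron prediction and population geometry." Show both layer curves in one figure and report the different peaks. That ordering holds across two methods and two monkeys, making it your strongest claim, and it may ease things to tell them that it took both their analyses to establish it.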